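When a result recurs in a fresh group of listeners, a neuroscientist is inclined to call it settled. Yet the artificial network layer that best matches a hearing region of the brain can replicate beautifully and still change under another comparison metric. Every listener was scored by the same rule.

Those who classify breast cancers by gene expression can be similarly surprised. Tumours are measured relative to a randomly chosen reference group, and even with a large group, a new draw reassigns some close cases. Both kinds of confidence rest on a choice that was made once and never varied.

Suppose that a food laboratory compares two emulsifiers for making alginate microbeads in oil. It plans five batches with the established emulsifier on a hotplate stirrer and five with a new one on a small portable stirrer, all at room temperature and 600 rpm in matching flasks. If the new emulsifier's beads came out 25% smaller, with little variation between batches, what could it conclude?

Here too, something besides the treatment is chosen just once per group. Its influence enters every repeat equally, so further repeats make the answer look sharper without correcting it. The batches resemble the listeners, while the stirrer stands in for the scoring rule or reference group. The new emulsifier might be receiving credit for more vigorous mixing, or be better than it appears.

In a related process, making PEG-PLGA microparticles, two stirrer models set alike can give sizes roughly a third apart. That rests on little evidence and is only grounds for suspicion with alginate, but it is large enough to matter here. Nor would it help to object that the necessary speed error seems absurd, since the dial doesn't measure agitation. The laboratory could only report the sizes and state that both emulsifier and stirrer changed. To go further, it should repeat at least one emulsifier on the other machine, preferably both, with flask and bar fixed, and see whether the reduction survives on a single stirrer.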